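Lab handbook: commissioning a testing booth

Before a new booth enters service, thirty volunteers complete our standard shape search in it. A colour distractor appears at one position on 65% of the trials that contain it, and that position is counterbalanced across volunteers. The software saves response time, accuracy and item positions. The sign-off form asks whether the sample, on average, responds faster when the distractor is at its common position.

1. Confirm what the form requires. Relating each volunteer's location benefit to another ability would call for adjusting for capture and rechecking reliability without outliers, because personal scores partly reflect distractibility and can be unstable. Sign-off concerns the sample mean, so the ordinary paired comparison is sufficient.

2. Remove practice trials and apply the lab's preset response time limits. Fixing exclusions beforehand keeps the result from influencing them.

3. Calculate each volunteer's mean correct response time for common-position and other-position distractors. Volunteers are the independent units, so each should supply one pair of means.

4. Subtract the common-position mean from the other-position mean, inspect the differences, and run a paired t test. Report the average benefit with its 95% confidence interval to show its size and precision. A group effect can be robust even when the task ranks individuals poorly.

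5. Compare error rates in the same way, since faster responses could reflect less careful ones.

6. Sign off if the interval lies above zero and there is no sign of an accuracy cost. The booth has then reproduced the expected effect.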